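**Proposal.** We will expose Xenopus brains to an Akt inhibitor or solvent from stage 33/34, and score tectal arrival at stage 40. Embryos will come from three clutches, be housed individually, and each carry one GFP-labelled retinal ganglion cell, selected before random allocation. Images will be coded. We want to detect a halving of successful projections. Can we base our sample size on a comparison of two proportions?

**Review.** A yes-or-no endpoint can understate harm whenever a fraction of the system is enough to produce a yes. In a fully labelled optic tract, many axons can stall at the turn while the rest secure a normal arrival score. That calls for dividing the greatest width beyond the turn by the width at it.

Such masking requires successful axons to stand in for failed ones in the same specimen. Your embryos each show one axon, so every failure counts, and halving the chance of arrival halves the expected score. A lone axon also has no bundle width to measure.

Go ahead with the two-proportion calculation, using your control arrival rate and half that value. Balance treatments within clutches, count each embryo once, and include clutch in the analysis.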